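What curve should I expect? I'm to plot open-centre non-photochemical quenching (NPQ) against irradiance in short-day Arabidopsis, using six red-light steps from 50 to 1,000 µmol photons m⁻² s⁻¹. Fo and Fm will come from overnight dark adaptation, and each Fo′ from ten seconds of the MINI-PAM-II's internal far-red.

Every point is referred to a zero obtained with one fewer lamp running. If that lamp affects the readout, the whole curve moves, and the weakest responses may even change sign.

On this instrument, far-red can turn the measuring light up slightly, so Fo′ reads high relative to Fo. I'd expect a rising curve that sits too low, perhaps negative at first. I could easily mistake that for a light threshold.

To recover the hidden quenching, I'll measure an inert fluorescent standard at my settings and divide each far-red reading by its on/off signal ratio. After subtracting photosystem I fluorescence, I'll use (Fo/Fo′ − 1) × Fm/Fo. I'll also collect back-to-back F′ and Fm′ readings during recovery, once centres have reopened. Regressing Fm/F′ − 1 on Fm/Fm′ − 1 within each leaf gives a slope estimating open-to-closed NPQ, which my corrected values should reproduce.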